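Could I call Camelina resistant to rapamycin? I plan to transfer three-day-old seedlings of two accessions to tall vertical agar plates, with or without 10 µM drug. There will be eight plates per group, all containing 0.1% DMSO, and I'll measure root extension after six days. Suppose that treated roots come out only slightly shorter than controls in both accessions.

Best answer: Many people would query the solvent, but yours is equal across plates. I would look at the six unobserved days. When a response is temporary, whatever follows it makes up more and more of the final measurement. Delete a gene that mouse sperm precursors need, and the affected cells soon die, so a late sample consists largely of escapers and suggests that the deletion barely worked.

Your final root could similarly consist largely of uninhibited growth. Wild-type Arabidopsis on agar can regain its normal rate after a day or two on 10 µM rapamycin, possibly because the drug precipitates. That is only a suspicion for Camelina, but your result couldn't distinguish a weak response from a strong, brief one, so you might wrongly declare resistance.

To separate them, mark the tips at transfer and every 24 hours. For each accession, divide each day's treated increment by that day's solvent increment. Transient inhibition should give a low ratio that rises towards 1, whereas a weak response should stay near 1 throughout. If you see an early dip, compare the accessions within it and report recovery time separately.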